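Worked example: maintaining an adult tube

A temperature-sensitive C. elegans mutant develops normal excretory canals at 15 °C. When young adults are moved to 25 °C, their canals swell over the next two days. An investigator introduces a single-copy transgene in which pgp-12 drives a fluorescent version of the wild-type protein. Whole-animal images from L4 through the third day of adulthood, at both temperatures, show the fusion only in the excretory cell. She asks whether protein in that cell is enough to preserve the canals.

A promoter must be specific during the period in which the experiment tests gene function. For defects present at hatching, that period lies in the embryo, where pgp-12 and glt-3 reporters are also expressed in other tissues. Rescue of such defects leaves the site of action open until it is supported by a validated driver such as T28H11.8, by cell-specific depletion or by mosaic analysis.

In this example, the canals develop normally and gene function is withdrawn only in adulthood. The rescuing protein has been located throughout that interval and appears only in the target cell. Embryonic promoter activity therefore offers no competing explanation, and the existing transgene is suitable.

Carry out the usual comparison.

1. Raise synchronized wild-type and mutant animals, each with and without the transgene, at 15 °C.
2. Examine them as young adults to record that the canals are normal at the outset.
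3. Move half of each group to 25 °C and leave the remainder at 15 °C.
4. After two days, score swelling by transmitted-light microscopy, using coded slides and a criterion chosen in advance.
5. Repeat with independently grown populations, and report the fraction affected in each group with a confidence interval.
6. Compare shifted mutants with and without the transgene. Use the unshifted mutants to confirm temperature dependence, and the wild-type groups to reveal any effect of warmth or of the transgene itself.

If the transgene protects shifted mutants and the controls are normal, conclude that expression in the excretory cell is sufficient for adult canal maintenance. It is appropriate to call this function cell-autonomous, because the driver was verified at the stages concerned. State those stages in the report, so that readers can see that the conclusion concerns maintenance of the finished tube.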